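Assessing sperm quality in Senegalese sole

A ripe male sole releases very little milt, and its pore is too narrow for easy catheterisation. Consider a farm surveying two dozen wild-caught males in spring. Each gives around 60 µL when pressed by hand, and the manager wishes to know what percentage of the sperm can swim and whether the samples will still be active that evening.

Dilution must begin inside the collecting syringe. Stripped milt almost inevitably contains urine, which apparently activates sperm early, so collecting dry and measuring first sacrifices motility and keeping quality within minutes.

Preload modified Leibovitz extender at four times the expected yield, here 240 µL, right at the tip. Draw all drops into it immediately, however contaminated, and mix gently. Afterwards, find the yield by subtracting the preload, and add any extender needed to reach four times that yield. Score motility in seawater, refrigerate at 4°C, and retest that evening, since diluted sperm also decline.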